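A shared test condition flatters whichever candidate is most at home in it. I keep meeting this in my reading. Certain mutant flies cannot boost nerve output to offset blocked muscle receptors in low-calcium saline, although normal flies can. At physiological calcium both succeed, and the reason is unknown.

Then there are ion simulations. Shrinking every charge by the customary factor handles magnesium acceptably but weakens calcium's binding too much, probably because real calcium retains more charge. As with the flies, an apparent deficiency depends on the chosen setting.

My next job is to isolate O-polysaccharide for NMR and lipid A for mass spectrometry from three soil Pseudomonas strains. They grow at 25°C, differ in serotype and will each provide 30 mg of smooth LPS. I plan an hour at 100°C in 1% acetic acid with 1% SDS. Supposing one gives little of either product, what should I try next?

Again I have varied subjects and one borrowed condition, which may serve them unequally. My strains correspond to the flies or ions, and the hydrolysis to the saline or scaling factor. Both products depend on breaking the same bond, so I could discard good LPS as a bad preparation when it is merely uncut. Unlike a simulation, though, my sample can be ruined by overshooting.

Conditions that cleave several strains can fall about fourfold short in acid, SDS and time for another of their species. I can only suspect that here, so I'll check all three for surviving ladders on a silver-stained gel. For any that resists, I'll try both reagents at 2%, then 4%, sampling hourly for four hours, and stop at the mildest treatment that clears the ladder. Then I'll compare its lipid A spectrum with one from independent LPS hydrolysed in 1 M acetic acid.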